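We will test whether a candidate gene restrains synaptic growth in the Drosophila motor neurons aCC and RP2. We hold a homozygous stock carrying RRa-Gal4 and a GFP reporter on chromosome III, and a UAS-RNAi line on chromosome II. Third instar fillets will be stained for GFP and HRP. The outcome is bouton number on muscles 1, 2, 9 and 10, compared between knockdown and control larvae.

At third instar, the terminals that RRa-Gal4 labels depend on how many copies of the driver-GFP chromosome (D) a larva carries. One copy shows essentially only aCC, on muscle 1. Two add RP2, with terminals on muscles 2, 9 and 10. Crossing our stocks directly would give one copy, so unchanged RP2 counts could simply reflect poor targeting.

**Genotypes.** We will build RNAi/RNAi; D/D using double balancers and cross it to D/D. The RNAi/+; D/D offspring will be compared with D/D controls. Any larvae from a simple outcross will contribute only to the aCC analysis, against D/+ controls.

**Pilot.** The evidence for this dosage effect is qualitative, and results differ between labs. We will therefore stain larvae with one and two copies, including the final genotype, at our rearing temperature, and record the fraction of hemisegments labeled on each muscle.

**Scoring.** Because these muscles receive several inputs, we will count only boutons traceable to the neuron under analysis. A negative result will be interpreted only after knockdown is confirmed in that neuron.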